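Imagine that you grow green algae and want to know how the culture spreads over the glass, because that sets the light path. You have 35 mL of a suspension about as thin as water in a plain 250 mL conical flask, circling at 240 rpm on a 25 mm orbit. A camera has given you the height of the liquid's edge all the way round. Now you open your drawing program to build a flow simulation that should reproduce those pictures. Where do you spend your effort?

Make the rounded base run tangentially into the cone before you do anything else. If the cone leans by α from vertical, the corner arc has to turn through ninety degrees plus α. Call the corner radius r and the widest inner radius R. Your cone then begins at height r(1 + sin α), where the radius is R − r(1 − cos α).

Many of you would stop at ninety degrees, and that leaves a crease. You might argue that a fraction of a millimetre displaces hardly any liquid. But this liquid keeps sweeping across the crease, which probably disturbs it. You can lose a centimetre or more from the crest and tail, and gain a shoulder that exists only in the computer. Your light paths would inherit that error.

What about wetting? Shifting the contact angle or surface tension a little barely moves the outline, and you can leave the microscopic water film unresolved.

We know little about how the penalty varies with speed and fill, so run both shapes if you need its size. Lay each over your camera data, and look hardest at the tail, level with the joint.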